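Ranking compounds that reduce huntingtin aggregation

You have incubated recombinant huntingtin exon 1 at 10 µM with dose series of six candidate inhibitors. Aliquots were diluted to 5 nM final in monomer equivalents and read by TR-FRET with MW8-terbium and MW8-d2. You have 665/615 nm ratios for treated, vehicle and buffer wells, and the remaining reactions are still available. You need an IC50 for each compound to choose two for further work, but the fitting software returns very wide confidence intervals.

Most people first constrain the curve plateaus or add replicates. Neither will help if the vehicle wells are effectively blank, as they probably are at 5 nM. This assay detects aggregates only above roughly 40 nM and spans about two log units, so the fits are probably describing noise.

Measure the reactions again with much more sample.

1. Titrate the vehicle reaction twofold from a few micromolar to about 20 nM. The expected floor has limited support, so find your own as the concentration giving the blank mean plus three standard deviations.
2. Choose a point high in the proportional region. Its concentration multiplied by the smallest remaining fraction you need must be several times the floor. To measure 80% inhibition, 1 µM leaves a workable 200 nM.
3. For 1 µM, dilute reactions fivefold in buffer with albumin and Tween-20. Combine 10 µl with 10 µl of mix containing 3.3 ng MW8-terbium and 33 ng MW8-d2, and read after an hour at room temperature.
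4. Subtract blanks, normalize to vehicle and refit.

If you cannot spare that much material, use washed electrochemiluminescence, which reaches picomolar levels.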